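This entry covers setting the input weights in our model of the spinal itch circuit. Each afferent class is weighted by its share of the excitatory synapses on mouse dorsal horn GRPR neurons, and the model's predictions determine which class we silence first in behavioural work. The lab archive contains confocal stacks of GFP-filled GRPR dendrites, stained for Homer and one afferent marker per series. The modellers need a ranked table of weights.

Most people would start by scoring the archived Homer puncta. However, many synapses on GRPR neurons barely stain, even with bright neighbours and normal Homer1 mRNA. If the missed synapses favour one afferent, the ranking could change.

1. Prepare new mice with Cre-dependent PSD95-tagRFP and GFP vectors, perfusing about 18 days later, so that detection no longer depends on Homer. CreERT2 animals need tamoxifen four to five days after injection.
2. Use only doubly labelled dendrites, because some cells receive just one vector.
3. Sample at least 100 tagRFP puncta per region, across several regions and sections per mouse, hiding the afferent stain to prevent bias.
4. Reveal the afferent and divide apposed by sampled puncta. Multiply band-restricted fractions by that band's share of the cells' puncta, or narrowly terminating inputs will be overweighted.
5. Confirm that most spines are tagged, puncta face glutamatergic boutons and spine density resembles fill-only controls, since tagging may miss or alter synapses.
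6. Submit the ranked fractions as anatomical weights, because contacts do not measure synaptic strength.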